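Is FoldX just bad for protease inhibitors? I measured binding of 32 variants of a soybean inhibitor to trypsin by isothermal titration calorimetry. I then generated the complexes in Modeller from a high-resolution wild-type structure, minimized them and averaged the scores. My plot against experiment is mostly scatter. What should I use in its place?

That plot judges Modeller and FoldX jointly. Even with an excellent template, a builder can put the same errors into every model, and minimizing and averaging may leave them there. Generate about twenty models per variant, wild type included, in both Rosetta and Modeller, holding the template and minimization fixed. Repair, score and average each set, then correlate with RT ln Kd. Choose the builder and score together, and confirm on held-out variants. Improvement is not assured for inhibitors, but try this before you discard FoldX.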